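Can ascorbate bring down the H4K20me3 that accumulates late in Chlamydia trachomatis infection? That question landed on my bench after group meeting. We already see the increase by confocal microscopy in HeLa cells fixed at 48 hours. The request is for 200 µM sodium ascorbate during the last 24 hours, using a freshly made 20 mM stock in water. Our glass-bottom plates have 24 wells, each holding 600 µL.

I nearly wrote "prepare medium with and without ascorbate," but both bottles would already do some of what I hope ascorbate does. Replacing day-old medium on these infected cells takes away part of the methylation increase. I could still detect a further drop, yet I would start from a lowered control and might mistake a cramped assay for a feeble compound.

Ascorbate is very soluble, so there is no need to discard anything. Multiplying the well volume by the target concentration and dividing by stock minus target gives 600 × 200 / (20,000 − 200), or 6.1 µL. For each well, I'll blend that into about 100 µL of its spent medium, pipette it back and tilt the plate to mix. Vehicle wells will receive water in the same manner.

Six wells get ascorbate, six get water, six get plain fresh medium, and six get no handling at all. Half of each set will be infected and half mock-infected. Even if a later version forces me to exchange the medium in both ascorbate and water wells, the unhandled set stays, because nothing else exposes the lost signal. I'll record cell density, volume and feeding times and repeat them exactly.

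For analysis, inclusions must come out of the DAPI mask. I'll plot intensity nucleus by nucleus and, since the response is patchy, calculate the percentage brighter than double the corresponding uninfected mean.

My first check is that the unhandled infection shows its usual increase. Next I'll see how far fresh medium lowers it and whether the water wells retain it. Keeping the spent medium ought to protect the phenotype, but that is a deduction I need to verify. After that comes ascorbate versus water, together with inclusion fluorescence. If ascorbate holds back the bacteria, that alone could explain a lower mark, and I could not credit the demethylases.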